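A poor harvest of nuclei from frozen shrimp digestive gland looks like incomplete extraction, calling for more detergent. In fact, thawing in buffer has already released them, and the detergent is probably destroying them. Leaving it out gives usable nuclei.

Weak Raman scattering from berberine on silver colloid likewise invites a larger dose. Yet the dye itself gathers the particles into signal-boosting clusters, and too much gives less signal, possibly by dispersing them again. Both treatments can be pushed past their best.

Exercise.

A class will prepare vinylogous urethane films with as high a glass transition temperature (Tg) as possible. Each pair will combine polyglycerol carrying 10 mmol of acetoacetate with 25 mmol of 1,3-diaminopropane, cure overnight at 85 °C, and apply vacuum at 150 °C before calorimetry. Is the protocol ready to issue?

Solution. One ingredient is set far above need, with no smaller amount for comparison. Overdriving a step can divert material from the wanted product. Here the diamine, at five amines per acetoacetate, matches the detergent or dye, and the network matches the nuclei or clusters. Students would mistake a depressed Tg for the material's limit. As with the dye, we must find the right dose, since omission is impossible.

Excess diaminopropane bound by one end probably cyclizes onto its enamine. The resulting six-membered aminal is no crosslink, and vacuum heating does not restore Tg. Revise the charge to 5–6 mmol, or 0.37–0.44 g. Have some pairs cover the range up to 12.5 mmol to find the peak, and compare swelling, because nitrogen analysis can appear correct on both sides of it.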